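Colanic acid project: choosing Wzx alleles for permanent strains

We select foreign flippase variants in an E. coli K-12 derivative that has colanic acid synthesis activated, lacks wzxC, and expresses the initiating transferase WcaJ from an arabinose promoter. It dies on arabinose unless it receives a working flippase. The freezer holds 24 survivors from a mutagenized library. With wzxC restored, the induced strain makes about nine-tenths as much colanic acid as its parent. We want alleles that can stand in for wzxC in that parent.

Regard all 24 as partly functional until they have been tested with wcaJ under its own promoter. It is easy to suppose that the parent asks only a tenth more of them. That gap, however, was measured with WzxC, and it does not measure the added load on a poor flippase. Later steps may cap output and conceal a much larger difference in precursor supply, and new activities may barely clear the survival threshold. These explanations are plausible but unproven. Steps 3 and 4 decide which alleles to keep.

1. Discard survivors that make no colanic acid, since shutting down the pathway also saves the cell. Retransform the remaining alleles to show that they cause rescue on arabinose.
2. Measure colanic acid per cell mass against both the parent and the selection strain carrying wzxC. Compare colony size and cell shape too. Cells can form convincing colonies on a fraction of normal output.
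3. Take the parent, leave wcaJ untouched, and add inducible wzxC at a neutral site. With that copy induced, replace the original wzxC with each variant, preserving the native promoter and ribosome-binding site. The spare copy prevents construction from becoming a selection for suppressors.
4. Plate serial dilutions with and without inducer, including controls with wzxC or the unmutated foreign gene at the locus. Record colony size and the ratio of uninduced to induced counts. A working allele gives a ratio near that of the wzxC control. Test them all, since one allele does not predict another.
5. Remove inducible wzxC from strains that pass, then confirm growth and colanic acid production. Leaky expression could otherwise be supporting them.

List rescue on arabinose and rescue in the parent as separate results. Budget for losing more than half, although there is too little evidence to predict the fraction.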